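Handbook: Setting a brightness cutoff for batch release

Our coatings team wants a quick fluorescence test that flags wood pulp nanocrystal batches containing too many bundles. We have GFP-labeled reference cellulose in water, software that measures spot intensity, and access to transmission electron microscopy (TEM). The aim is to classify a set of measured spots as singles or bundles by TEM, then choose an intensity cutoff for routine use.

A cutoff is meaningful only if each intensity belongs to the object later classified. Crystals deposited from water migrate and gather during drying, so a measured single may be scored as a bundle. Alignment beads cannot undo that independent motion.

1. Bring the reference to 0.001 mg/mL crystals in 1% gelatin by mixing equal masses of double-strength stocks. This step protects the pairing, because gelatin anchors dispersed crystals and leaves them detectable by both microscopes.
2. Incubate for 15 minutes at 45 °C for uniform mixing, and cool to room temperature.
3. Load 5 µL onto a Formvar/carbon finder grid, allow 2 minutes for settling, and blot for good contrast.
4. Measure intensities and log landmarks without delay, since GFP fades on drying.
5. Classify the same objects by TEM on the dry grid. Never rewet it, as that risks movement.
6. Derive the cutoff only from fields whose spot patterns agree, and test it on a fresh grid. Evidence for the preparation is thin, and the fraction of crystals detected is unknown, so also count TEM objects that gave no spot.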